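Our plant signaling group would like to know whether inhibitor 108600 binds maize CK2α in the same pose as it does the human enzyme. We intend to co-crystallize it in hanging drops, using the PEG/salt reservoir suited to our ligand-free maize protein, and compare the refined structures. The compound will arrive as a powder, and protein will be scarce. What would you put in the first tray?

The customary move is to make a DMSO stock, but dissolving this compound is no assurance of a usable drop. With human CK2α1 in PEG/ammonium sulfate, 108600 added from DMSO causes heavy precipitation and gives no crystals. A stock made with Cremophor EL, ethanol and PEG 400 gives well-diffracting plates of that complex. Carryover to the maize enzyme is unproven, but with the same ligand and a similar drop, I would start there.

1. Prepare the stock solvent as 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0.
2. Take the powder up directly in it at 10 mM, saving a little for a DMSO control.
3. Fill the wells with your own maize reservoir. The human protein uses 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5, but the reservoir should suit the protein at hand.
4. Mix 1 µl of protein with 1 µl of reservoir on a cover slide. Use your normal protein concentration, for which the human benchmark is 10 mg/ml.
5. Pipette in 0.2 µl of stock to reach roughly 0.9 mM inhibitor.
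6. Seal and equilibrate at 20 °C, with a ligand-free drop nearby to show that this protein batch can crystallize.

If you can spare the material, add two diagnostic drops at the same volumes. One gets 108600 in DMSO but no protein, and the other gets protein and neat DMSO. View them beside the ligand-free drop straight away and the following morning. Cloudiness in the first suggests that the ligand is coming out, while added cloudiness in the second suggests that DMSO is upsetting your protein.

Commit only one row to the Cremophor formulation at first. When an omit map shows that its crystals contain the inhibitor, put the remaining protein into that condition.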